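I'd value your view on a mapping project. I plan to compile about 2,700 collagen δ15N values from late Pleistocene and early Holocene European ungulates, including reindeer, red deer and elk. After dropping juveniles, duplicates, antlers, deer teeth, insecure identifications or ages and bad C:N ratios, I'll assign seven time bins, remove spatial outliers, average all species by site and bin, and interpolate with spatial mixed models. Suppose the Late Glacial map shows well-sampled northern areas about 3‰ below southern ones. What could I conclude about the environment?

Collagen δ15N records the nitrogen in an animal's forage, averaged over years, plus a trophic step of a few per mil. Your filters remove the main distortions from suckling, seasonal tissue growth and degraded collagen, so what remains mostly reflects the local plants and which of them the animal ate.

The obvious alternative to an environmental signal is species composition, since reindeer will be commoner in the north and red deer in the south, and lichen or browse can be isotopically lighter than grasses and herbs. If the landscape were isotopically uniform, your map would show only the species offset multiplied by the change in species proportions. Producing 3‰ would take almost complete turnover together with a consistent 3‰ offset. Differences between coexisting ungulates are more typically around 1–2‰ and vary in direction between places and periods, while their ranges overlap considerably. My rough estimate is that pooling could contribute up to about 1‰. You can see its actual size by comparing species at shared sites: a purely compositional gradient would vanish within each species.

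Uneven dating within the bin could also contribute, because δ15N changed through the Late Glacial and northern sites were often occupied later. But it would take strongly separated ages to manufacture the whole contrast, and your dates will show whether that is so. With well-sampled areas, it is more likely to adjust the magnitude.

You could reasonably conclude that northern forage, and probably the soil nitrogen supporting it, was substantially lower in δ15N. That fits colder, nitrogen-limited ecosystems on young or recently thawed soils, with smaller fractionating nitrogen losses and greater reliance on mycorrhizal supply, compared with more mature, open nitrogen cycling in the south. The map alone cannot separate temperature, moisture, permafrost history and vegetation, so read it as a real gradient in nitrogen cycling without converting it into degrees or rainfall.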